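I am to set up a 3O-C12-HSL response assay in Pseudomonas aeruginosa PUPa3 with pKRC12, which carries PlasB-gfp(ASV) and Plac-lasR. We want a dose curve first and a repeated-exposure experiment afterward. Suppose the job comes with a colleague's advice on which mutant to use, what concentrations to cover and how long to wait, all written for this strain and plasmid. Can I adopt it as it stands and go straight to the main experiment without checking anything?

I can rely on the recommended host, ΔlasI with chromosomal lasR intact. In PUPa3 with pKRC12, that host responds to 10 nM signal, whereas a ΔlasR host gives no detectable fluorescence even at high doses. The plasmid's cassette does not replace the chromosomal gene. Weak lac promoter activity and cassette damage are both possible reasons, but my choice doesn't depend on settling that.

The doses and waiting times do need checking, because results differ between labs. Even complementation varies, since Plac-lasR on the same backbone works in some clinical lasR mutants.

First, I'll follow fluorescence and OD in our ΔlasI reporter for at least six hours, with signal and with solvent alone. If we ever need a lasR deletion, it goes through the same test alongside. Should it stay dark, I'll sequence the cassette and then try a promoter validated in PUPa3.

Second, I'll run log-spaced doses from about 1 nM to at least 10 µM, confirm a plateau, and add points around the midpoint I find. A midpoint near 20 nM and saturation near 100 nM are model estimates for one setup, so I can't assume that even 1 µM saturates ours.

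Third, I'll image for at least six hours and record intensity, fraction ON and growth. Cells begin turning ON about two hours later at 10 nM than at 1 µM, so an early reading would understate sensitivity.

Fourth, I'll wash low-dose and high-dose cells into signal-free growth medium and time their return to baseline. Despite the degradation tag, fluorescence in PUPa3 holds for roughly five hours after 1 µM, against about one after 10 nM, and then takes many more to fade. A half-life alone won't give me that schedule.

I'll adopt the ΔlasI host now and book the main experiment once my pilots have set the doses and spacing.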